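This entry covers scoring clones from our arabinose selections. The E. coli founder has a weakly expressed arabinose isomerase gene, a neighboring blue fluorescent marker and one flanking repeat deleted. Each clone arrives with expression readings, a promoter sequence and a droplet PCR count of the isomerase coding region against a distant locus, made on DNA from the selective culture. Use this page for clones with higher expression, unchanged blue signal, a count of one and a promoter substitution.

1. Record the clone as a single-copy promoter candidate, because its dosage and sequence both support that reading.
2. Accept the existing count. Extra copies go unnoticed when dosage is inferred from an unselected neighbor, which duplications can omit even after repeat removal. Our count comes from the selected gene itself, in cells still under selection, so another dosage assay is unnecessary.
3. Move the substitution into the founder and remeasure expression as usual, because this establishes whether it causes the increase.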